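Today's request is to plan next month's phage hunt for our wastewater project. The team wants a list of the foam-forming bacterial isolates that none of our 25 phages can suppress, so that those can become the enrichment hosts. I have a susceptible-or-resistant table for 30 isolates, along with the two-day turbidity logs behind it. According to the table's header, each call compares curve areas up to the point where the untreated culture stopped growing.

This list depends entirely on the negatives being real. Here, "resistant" only means that little happened before the control plateaued. Some phages lyse later, so we could spend a month hunting for coverage already in our fridge.

I will rebuild the table first. For each pair, I will divide the infected curve's area by its own control's area over a fixed 0–24 hours. Anything under 0.8 is provisionally susceptible, as long as that clears the control noise. I will log the first cumulative crossing of 0.8 separately, because a slow phage still covers its host.

Some of these isolates may grow too slowly for one day to suffice. If controls plateau late, or infected cultures are still sinking relative to them at hour 24, I can try a longer window using the second day's logs.

I cannot assume that we own any late lysers, since the evidence is limited to related Pseudomonas jumbo phages. I will inspect the changed calls and plate dilutions, including the remaining negatives because liquid tests miss some phages. Isolates that are still uncovered become the enrichment hosts.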